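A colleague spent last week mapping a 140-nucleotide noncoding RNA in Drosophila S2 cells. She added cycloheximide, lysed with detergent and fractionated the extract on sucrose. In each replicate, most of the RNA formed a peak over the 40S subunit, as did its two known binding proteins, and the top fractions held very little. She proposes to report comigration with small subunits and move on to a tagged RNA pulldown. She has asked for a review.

Her plan is sound. Native gradients mislead when a complex is too fragile to last through extraction and centrifugation. The released RNA then lies near the top, often apart from its known partners, although the absorbance trace looks normal. That situation calls for raising formaldehyde to around 2% and sonicating the fixed cells.

Here the RNA and both proteins arrive together at 40S, with little left behind. The complex evidently survives the procedure, so fixation has nothing important to rescue. It would broaden the peaks, make lysis harder and risk capturing bystanders.

She should keep her protocol, verify the peak assignment with 18S rRNA or a small subunit protein, and express the RNA in each fraction as a share of its gradient total. Comigration is the right word, since another particle could sediment at the same position. The pulldown addresses that possibility. She should run the aptamer-tagged RNA beside an aptamer-only control and blot both eluates for small subunit proteins.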